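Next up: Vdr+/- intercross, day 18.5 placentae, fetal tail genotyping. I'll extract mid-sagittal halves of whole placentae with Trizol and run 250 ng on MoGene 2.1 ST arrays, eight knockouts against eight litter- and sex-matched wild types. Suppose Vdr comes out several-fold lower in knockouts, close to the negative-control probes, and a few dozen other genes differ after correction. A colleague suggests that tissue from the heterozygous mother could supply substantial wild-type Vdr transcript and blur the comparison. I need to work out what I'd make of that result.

The obvious reading is that knockout placentae have lost Vdr transcript, with a modest set of genes changing as a result. Maternal tissue could blur that, since each half carries some decidua and blood with one working allele. But decidua is a thin layer by day 18.5, and littermates share the same mother. Its transcript would also push knockout Vdr upwards, so a substantial contribution would hold the signal well above the negative controls. A several-fold drop to near background leaves room for only a trace. The obvious reading holds: the genotypes are cleanly separated, and I'd take the few dozen genes forward as candidate direct or indirect responses to fetal Vdr loss.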